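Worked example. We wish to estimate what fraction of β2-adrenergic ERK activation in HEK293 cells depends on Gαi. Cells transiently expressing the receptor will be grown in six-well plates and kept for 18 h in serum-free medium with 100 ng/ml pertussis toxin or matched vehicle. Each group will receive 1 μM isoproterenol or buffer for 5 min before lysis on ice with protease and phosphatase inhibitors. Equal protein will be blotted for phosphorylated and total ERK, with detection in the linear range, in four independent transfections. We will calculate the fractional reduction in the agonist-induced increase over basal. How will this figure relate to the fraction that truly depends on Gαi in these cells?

The estimate rests on the pertussis toxin pretreatment, since incomplete blockade would understate the Gαi contribution and general suppression of ERK would overstate it. The toxin is an enzyme that ADP-ribosylates Gαi and uncouples it from receptors, so its effect accumulates with time. Eighteen hours at 100 ng/ml is ample to modify essentially the whole pool in HEK293 cells. Effects of its binding subunit that are independent of Gαi generally need microgram per millilitre concentrations, roughly ten or more times this dose. Any shift in resting ERK phosphorylation is measured in the toxin-plus-buffer wells and subtracted. Neither possibility is therefore likely to move the result appreciably.

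For each transfection, normalize phosphorylated to total ERK, subtract each group's own basal value, and calculate 1 − (increase with toxin ÷ increase with vehicle). If the increases were 10 and 7 units, for example, the fraction would be 0.30. The mean of the four values should approximate the true Gαi-dependent fraction of the 5 min response to 1 μM isoproterenol, within ordinary blotting error.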